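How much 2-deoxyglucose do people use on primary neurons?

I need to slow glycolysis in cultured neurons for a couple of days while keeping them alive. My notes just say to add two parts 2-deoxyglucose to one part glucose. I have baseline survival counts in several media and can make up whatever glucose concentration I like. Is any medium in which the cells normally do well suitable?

Best answer: No, because adding the inhibitor can make an otherwise adequate glucose supply insufficient. With proportions held constant, the weaker mixtures tend to kill more neurons by 48 hours. Begin with 10 mM glucose and 20 mM 2-deoxyglucose, which can leave survival unchanged. That guidance rests on limited evidence from mouse hippocampal cultures, so measure the dead fraction yourself at 10/20 mM and at any lower pair you want. Compare each with equal glucose plus mannitol replacing the inhibitor. If you see excess death, increase glucose instead of diluting everything.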